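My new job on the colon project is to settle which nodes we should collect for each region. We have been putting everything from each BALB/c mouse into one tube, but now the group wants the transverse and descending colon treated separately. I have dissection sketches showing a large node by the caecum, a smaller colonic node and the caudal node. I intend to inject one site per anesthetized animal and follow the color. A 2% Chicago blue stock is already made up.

Since I must distinguish neighboring regions, the color has to enter lymphatics from only the place I inject. That argues against our stock. At 2%, both Chicago and Evans blue travel along the gut and nodes, which could make separate territories look shared.

My next thought would be India ink or graphite, but those remain at the site without visibly draining. What I actually want is black Chinese calligraphy ink, which combines a confined deposit with arrival at the node in seconds. I'll write "AMI, no substitutes" on the order.

That preference comes from visual observations of single brands, so I'll test the bottle undiluted in the ileum. It passes if the spot stays tight and a vessel and node blacken within a minute.

Then, with the camera running, I'll raise a 10 µl subserosal pocket at the colonic site and take a picture at sixty seconds. I expect the smaller colonic node for transverse colon and the caudal node for descending colon. If tidy pockets lead nowhere, the ink is my first suspect.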